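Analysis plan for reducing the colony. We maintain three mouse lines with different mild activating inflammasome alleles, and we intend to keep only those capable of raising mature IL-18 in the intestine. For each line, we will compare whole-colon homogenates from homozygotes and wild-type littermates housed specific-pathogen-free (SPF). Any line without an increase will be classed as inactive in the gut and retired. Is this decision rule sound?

A quick verdict of "inactive" could discard a useful line. In NLRC4 V341A homozygotes, whole intestine can look unchanged under SPF housing yet show excess mature IL-18 germ-free, where the wild-type baseline nearly disappears. Our alleles may or may not behave likewise.

We will therefore add serum assays and IL-18 blots of colonic epithelium. Lines differing only in serum or precursor will become candidates for comparing both genotypes germ-free alongside SPF groups. Negative colon results will be recorded as specific to SPF housing, and no line will be retired on those alone.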